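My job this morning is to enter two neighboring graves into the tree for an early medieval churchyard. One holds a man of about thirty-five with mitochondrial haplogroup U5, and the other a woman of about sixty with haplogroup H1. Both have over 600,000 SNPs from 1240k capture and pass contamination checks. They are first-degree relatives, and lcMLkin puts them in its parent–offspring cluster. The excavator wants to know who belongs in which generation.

The standard route is to read the relationship from k0, the proportion of the genome with no allele shared by descent, and its weakness is that the estimate can run high. A true parent and child, expected at zero, may then land among siblings near 0.25, even with plenty of SNPs. Whenever both relationships are biologically possible, I'd examine long shared segments and local mismatch rates before fixing generations.

Are both possible here? Full siblings get their mitochondria from the same mother, and these two carry U5 and H1. They cannot be full siblings, which agrees with the cluster they fell in. There is nothing left for chromosome plots to decide, so I'll accept the lcMLkin call as it stands.

The same fact gives me the direction. If she were his mother, he would carry H1. He must therefore be her father, and her greater age at death only means that she lived longer than he did. I'll enter him one generation above her, make my ordinary check that the tree fits their other relatives, and send it to the excavator.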